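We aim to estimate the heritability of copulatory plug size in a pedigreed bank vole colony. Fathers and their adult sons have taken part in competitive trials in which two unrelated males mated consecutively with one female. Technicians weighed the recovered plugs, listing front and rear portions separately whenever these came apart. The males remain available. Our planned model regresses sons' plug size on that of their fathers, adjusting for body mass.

Front and rear portions result from a break that need not divide one ejaculate from the other. The cervical portion can contain both males' secretions, so allocating by position would put an unrelated rival's output into a male's phenotype and distort heritability.

Individual masses from possibly mixed plugs will be treated as unmeasurable, and their number reported. We will instead phenotype fathers and sons in single matings, after resting them for a week or more. Seminal vesicle mass will serve as a substitute only once validated against single-male plugs in this colony.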